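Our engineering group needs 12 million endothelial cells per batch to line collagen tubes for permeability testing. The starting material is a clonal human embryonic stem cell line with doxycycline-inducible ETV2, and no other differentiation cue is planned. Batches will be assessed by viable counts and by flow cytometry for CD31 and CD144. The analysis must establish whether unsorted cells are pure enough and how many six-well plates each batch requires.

Induction and expansion will be run and analyzed separately, because the medium that gives high purity does not support net growth. Trying to get both at once in Advanced DMEM/F12 can leave only about a third of cells double-positive.

1. Check the induction medium's formulation. It must be plain DMEM/F12 without insulin, serum or growth factors. Insulin lowers purity and is present in Advanced DMEM/F12, mTeSR, ITS and standard B-27.
2. Plate single cells on Matrigel in mTeSR with 10 µM Y-27632. Qualify the clone at 1, 2 and 3 million cells per well across three independent runs, since published experience covers few lines.
3. Confirm near confluence 24 hours later. Sparse wells cannot be counted on to fill during induction.
4. Wash off the mTeSR and add the plain medium containing 1 µg/mL doxycycline. Exchange it on each of the following two days.
5. Inspect the wells. Continuous cobblestone morphology is the goal, while colony-like clumps suggest unconverted cells.
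6. Detach with Accutase at 72 hours, count viable cells, and measure the CD31+CD144+ fraction. Expect more than 95%, with fewer cells than were plated. If purity falls short, examine the medium and initial confluence first.
7. Calculate yield as viable cells harvested × double-positive fraction ÷ cells seeded. Choose the density and acceptance limits from the qualification runs.
8. To increase numbers, replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days. B-27 is acceptable now that induction is over. A few cells per starting stem cell is a provisional budget. Remeasure purity and yield, and report them apart from the 72-hour values.
9. Calculate wells needed as 12 million ÷ (cells seeded per well × measured post-expansion yield). Divide by six and round up for plates.
10. Test barrier function on the expanded cells, because these markers do not establish maturity.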